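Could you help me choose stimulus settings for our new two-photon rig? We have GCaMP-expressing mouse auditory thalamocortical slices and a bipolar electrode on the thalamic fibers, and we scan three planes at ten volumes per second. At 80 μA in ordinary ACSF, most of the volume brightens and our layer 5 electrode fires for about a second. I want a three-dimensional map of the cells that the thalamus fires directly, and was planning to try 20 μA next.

Keep the stimulus strong and map in high-divalent ACSF. Those long discharges are UP states, which often need less current than direct spiking, so dropping to 20 μA may lose your targets. Volume scanning is too slow to separate the two by timing.

Find a current at which four pulses at 40 Hz consistently trigger UP states in ordinary ACSF. Switch to about 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. Proceed only if UP states vanish at that current and the early field potential holds steady. If they continue, try less current in both solutions. Average at least nine burst-free trials for the map, then confirm recovery on washout.

Expect a much sparser volume, with some true targets hidden by the raised spike threshold. Use cell-attached recordings to measure GCaMP's single-spike detection and to look for latency under 10 ms with jitter under 1 ms. Vary the current during these recordings in ordinary ACSF too, because support for the threshold order is slim. Finally, apply CNQX plus APV to identify antidromic cells.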